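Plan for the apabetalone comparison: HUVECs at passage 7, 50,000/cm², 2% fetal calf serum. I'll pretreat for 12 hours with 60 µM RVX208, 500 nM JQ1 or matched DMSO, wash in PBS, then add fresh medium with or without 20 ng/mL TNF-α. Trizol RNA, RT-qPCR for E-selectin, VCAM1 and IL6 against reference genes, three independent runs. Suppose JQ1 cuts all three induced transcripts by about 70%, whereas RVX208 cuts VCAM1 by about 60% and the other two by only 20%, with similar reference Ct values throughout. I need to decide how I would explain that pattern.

The obvious reading is that JQ1, which blocks both BET bromodomains, broadly suppresses the TNF-α response, while BD2-preferring RVX208 acts more selectively, with VCAM1 most sensitive. Could the drugs simply be killing cells? To explain this, toxicity would have to lower these transcripts relative to the reference genes, since cell loss alone normalises out. Yet reference Cts are steady, RVX208 leaves E-selectin and IL6 induction about 80% intact, and 12 hours of 500 nM JQ1 is a modest exposure for HUVECs. General toxicity fits poorly. I'll explain the pattern as gene-specific sensitivity to BET inhibition, consistent with VCAM1 depending more on BD2 than the other two do.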